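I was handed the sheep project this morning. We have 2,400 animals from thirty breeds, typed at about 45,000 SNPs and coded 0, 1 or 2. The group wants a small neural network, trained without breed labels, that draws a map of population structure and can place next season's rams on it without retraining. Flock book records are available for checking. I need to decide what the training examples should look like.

I'll train contrastively, pulling two corrupted copies of one sheep together and pushing other sheep away. My instinct is to hide markers, since that falsifies nothing. But masking alone can leave about four times the held-out error that allele flipping does, and hiding more won't repair it. Perhaps the exact surviving calls let the network fingerprint each animal without learning ancestry, though that explanation is untested.

So flipping comes first. For each view in each batch, I'll draw a rate uniformly from 0 to 0.99 and flip markers with that probability: 0 and 2 become 1, while 1 becomes 0 or 2 equally often. That is absurd as a genotyping error rate, but it needn't be realistic. Then I'll mask at a separately drawn rate from the same range and one-hot encode four states, including missing.

The evidence is narrow, and my closely related breeds may behave differently. I'll cross both maxima at 0, 0.5 and 0.99 over several seeds, classifying held-out sheep by their three nearest training neighbors. A one-point difference settles nothing.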